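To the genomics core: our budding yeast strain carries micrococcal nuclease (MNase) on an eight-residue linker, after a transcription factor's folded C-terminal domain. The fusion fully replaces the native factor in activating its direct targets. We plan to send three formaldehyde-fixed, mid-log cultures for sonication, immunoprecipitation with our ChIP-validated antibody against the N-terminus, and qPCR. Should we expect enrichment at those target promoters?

You might fear that the tag prevents binding, but normal activation of direct targets makes that unlikely.

The construct does resemble ones in which detection depends on an extra event, so that real activity goes unseen whenever that event fails. In ChEC-seq, a bound factor must also bring its nuclease to the DNA. Eight residues can leave it unable to cut, probably because the tagged end sits too far away, and needn't improve resolution. That method therefore calls for an epitope-containing linker of about 33 residues, orientation sought through the choice of terminus, and calls at about 30 seconds, with late, poor-motif peaks validated separately.

Your DNA, however, will be broken by sonication and recovered by antibody. MNase has nothing to do, so its reach cannot hide a site. Expect enrichment over unbound regions, keep the linker you have, and send the cultures as planned.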